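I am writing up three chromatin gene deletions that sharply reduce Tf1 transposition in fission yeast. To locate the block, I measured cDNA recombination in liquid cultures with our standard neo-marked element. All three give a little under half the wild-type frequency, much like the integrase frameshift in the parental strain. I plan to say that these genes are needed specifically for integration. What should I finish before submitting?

That conclusion needs a different reference, and it may not survive the change. Integrase protein supports recombination even when it cannot integrate anything. A host blocked solely at integration keeps this support and should retain about two-thirds of wild-type recombination. Your strains match a control lacking the protein, so roughly a third of their expected signal is missing.

First, make several integrase active-site substitutions and verify that they yield stable protein but no integration. Assay them beside wild type, the frameshift and your deletions, scoring recombinants per viable cell with the same reporter.

Next, average their fractions of wild type to obtain B, and divide each deletion's fraction by B. Use your own measurement, because the usual value rests on few alleles. If B is 0.67, a cutoff of 0.60 of wild type is reasonable, subject to your scatter.

Finally, quantify Gag and integrase, excluding strains down by half or more, and blot for mature cDNA. Below the cutoff, consider expression, reverse transcription, nuclear import or recombination itself. An additional integration defect remains possible.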